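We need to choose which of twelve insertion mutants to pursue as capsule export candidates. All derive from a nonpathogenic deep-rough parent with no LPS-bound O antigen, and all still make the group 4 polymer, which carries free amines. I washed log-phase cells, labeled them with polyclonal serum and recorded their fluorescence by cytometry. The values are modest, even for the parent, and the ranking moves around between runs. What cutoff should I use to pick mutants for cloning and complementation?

The natural first move is to average the runs, normalize to the parent and take the dimmest mutants. Here that could select for losses in the tube. Unanchored capsule probably detaches from live cells during washing, so weak staining alone does not show failed export. Remeasure with cells fixed before their first wash.

1. Start independent cultures of each mutant, the parent and a polymer-negative strain at OD600 0.05, and harvest at 0.5.
2. Centrifuge once, gently. Take the pellets directly into PBS plus 0.5% formalin at 2 × 10^7 cells/mL, with no Tris, glycine or BSA to compete for fixative. Keep them moving overnight at room temperature. This is the decisive step.
3. Wash, then give them one hour at 4°C in antiserum. Use whichever dilution between 1:500 and 1:10,000 best separates the parent from the negative strain.
4. Wash with PBS containing 1% BSA and give them one hour on ice in fluorescent secondary.
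5. Wash, post-fix for 20 minutes on ice in PBS with 4% formalin, and acquire. This final fixation cannot replace the first.
6. Calculate each sample's mean fluorescence minus its secondary-only mean. Pursue mutants that repeatedly fall below the parent's culture-to-culture range.

You may worry about modifying the amines, but polyclonal binding can tolerate this treatment. Those groups are probably how formaldehyde links the capsule to neighboring chains and proteins.

The approach rests on one polymer, so begin by dividing a few parent cultures between live and fixed staining, with the negative strain and preimmune serum in each arm. Proceed if fixation raises and stabilizes the specific signal with clean controls, and shorten it if the signal drops. Finally, export mutants may hold polymer in the periplasm. Make sure fixed cells exclude an antibody to a periplasmic protein, or you could discard your best candidates.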